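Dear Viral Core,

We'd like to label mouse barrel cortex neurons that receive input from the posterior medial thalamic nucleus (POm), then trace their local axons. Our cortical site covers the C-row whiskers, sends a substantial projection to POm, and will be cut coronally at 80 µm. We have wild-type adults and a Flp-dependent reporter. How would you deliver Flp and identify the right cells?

Dear colleagues,

Your source is also a target of the region you'll examine. In that arrangement, any carrier able to move in both directions can make senders and receivers look alike. Their proportions have to be measured, since the bulk of a pathway is a poor guide to what it delivers.

AAV1-Flpo in POm is such a carrier, so you might attribute corticothalamic cells' axons to thalamic recipients. We wouldn't rule it out, though. In rat external globus pallidus, at 7 × 10^12 vg/mL, it appears to label chiefly striatal recipients despite a massive projection the other way. That has no established explanation, and experience across labs is mixed, so your pathway needs its own test.

Pilot that titer, inject the cortical reporter a week later, and allow more than two weeks. In separate mice, label POm terminals anterogradely and inject FluoroGold at the same thalamic coordinates. Terminals should concentrate in layers 1 and 5a, and backfilled somata in layers 5b and 6. Also confirm that a constitutive reporter with the same capsid labels cells throughout the depth.

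Then compare laminar profiles, mouse by mouse. A profile resembling FluoroGold's would suggest retrograde labeling, though deep cells can also receive input on their ascending dendrites. A strong shift into layer 5a would support transsynaptic spread, and you could trace those cells as putative POm recipients.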